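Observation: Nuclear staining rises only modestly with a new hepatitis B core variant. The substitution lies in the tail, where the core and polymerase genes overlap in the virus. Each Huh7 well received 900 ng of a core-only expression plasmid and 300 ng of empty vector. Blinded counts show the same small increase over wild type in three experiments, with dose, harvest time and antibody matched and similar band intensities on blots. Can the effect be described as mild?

Yes, describe it as a mild nuclear shift under these conditions. A weak phenotype deserves suspicion when wild-type polymerase has been cotransfected, especially at one-fifth of the core plasmid's mass or more, because it can keep core out of the nucleus. These wells contained only a core expression plasmid and empty vector, so no polymerase was present to dampen the shift, and there is no helper dose to reduce. Report the counts against the matched wild type and proceed to routine fractionation, bearing in mind that blots may miss a small difference.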